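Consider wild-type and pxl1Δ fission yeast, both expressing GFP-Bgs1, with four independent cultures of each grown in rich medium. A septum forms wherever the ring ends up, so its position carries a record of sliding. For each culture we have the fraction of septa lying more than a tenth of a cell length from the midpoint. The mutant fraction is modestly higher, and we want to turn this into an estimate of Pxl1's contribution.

First measure both genotypes with untagged Bgs1 too, scoring all strains with Calcofluor White. Let the untagged wild-type fraction be w. Deleting pxl1 adds E, giving w + E. GFP-Bgs1 partially suppresses this mutant's sliding and septation defects, and reportedly aids an rng2 mutant, so the tagged deletion gives w + E − S, where S is the rescue. Tagged wild type stays near w, which is already almost zero. The original comparison therefore yields E − S, probably understating Pxl1's contribution. Report E from the untagged pair, and obtain S by subtraction, since other constructs may rescue differently.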